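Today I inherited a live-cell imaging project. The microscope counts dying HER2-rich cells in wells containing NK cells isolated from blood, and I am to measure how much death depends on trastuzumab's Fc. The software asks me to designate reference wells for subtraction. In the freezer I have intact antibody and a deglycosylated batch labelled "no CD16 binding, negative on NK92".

Most people would designate a high dose of the deglycosylated batch. But my blood-derived effectors are much more sensitive than either test on that label, whatever instrument watches them. The batch could be some 200-fold weaker and still give around 40% of intact killing at 1 µg/ml, which the software would silently remove.

Those figures may not transfer exactly, so I will titrate both antibodies from 0.0001 to 1,000 ng/ml for each donor. My reference will be targets and effectors without antibody, and F(ab')2 wells will test for Fc-independent death.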